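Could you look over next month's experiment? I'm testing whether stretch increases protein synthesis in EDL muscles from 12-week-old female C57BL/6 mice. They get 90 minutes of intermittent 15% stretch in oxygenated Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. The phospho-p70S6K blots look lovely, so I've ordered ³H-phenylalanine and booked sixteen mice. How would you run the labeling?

Switch to high-glucose DMEM first, from preincubation through labeling. In your present buffer, stretch can turn on mTOR while synthesis stays apparently unchanged, so those lovely blots cannot tell you the bath is suitable.

Begin with a few mice, labeling stretched and resting EDLs for the last half hour with 10 µCi/mL tracer in 2.7 mM total phenylalanine. The recommendation comes from just one lab, so verify that incorporation climbs, then use the difference and its spread to decide whether sixteen is enough. Redo your blots in DMEM as well.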